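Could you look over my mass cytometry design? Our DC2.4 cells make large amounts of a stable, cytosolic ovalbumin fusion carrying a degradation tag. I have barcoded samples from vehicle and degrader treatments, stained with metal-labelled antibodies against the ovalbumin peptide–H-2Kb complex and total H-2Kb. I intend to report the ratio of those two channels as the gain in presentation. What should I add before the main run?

The usual ratio treats total H-2Kb as constant, but your treatment may raise it. Class I needs peptides to leave the endoplasmic reticulum and stay stable, and their supply can be limiting. Destroying a large store of strong antigen can therefore add surface complexes. Dividing by the total would shrink your induction by the total's own fold increase.

Get your specificity from other controls. Add channels for the antigen and for H-2Db, which does not present this epitope. Barcode parental cells and cells expressing untagged antigen, each with vehicle and degrader. Sample from 30 minutes to 24 hours, including two hours.

Subtract the stained parental signal from the complex channel, then calculate the degrader-dependent percentage as 100 × (1 − vehicle/degrader). Report both allotype totals separately.

If only H-2Kb rises, and only with degradable antigen, that supports increased peptide supply. A parental rise indicates an antigen-independent drug effect. If both allotypes rise only in expressing cells, consider other epitopes or consequences of target loss. Evidence for rising totals is narrow, so let these controls decide for your line.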